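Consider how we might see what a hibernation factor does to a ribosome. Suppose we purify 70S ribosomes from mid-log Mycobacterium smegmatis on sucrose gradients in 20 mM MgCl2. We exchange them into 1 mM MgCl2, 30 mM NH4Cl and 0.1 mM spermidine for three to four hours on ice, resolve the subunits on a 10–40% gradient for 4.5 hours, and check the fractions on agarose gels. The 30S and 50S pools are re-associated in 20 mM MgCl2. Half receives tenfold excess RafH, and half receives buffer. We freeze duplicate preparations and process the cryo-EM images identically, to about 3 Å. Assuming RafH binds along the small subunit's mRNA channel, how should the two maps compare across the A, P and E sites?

Let's follow what our ribosomes bring with them. Mid-log cells are translating, and 20 mM magnesium preserves bound mRNA and tRNA. We are tempted to assume that splitting the subunits empties everything. That is reasonable for mRNA and the A and P sites, where stable binding largely depends on the assembled ribosome.

The E site is different. Deacylated tRNA tucks its terminal adenosine into a 23S rRNA pocket and rests its elbow against the L1 stalk, so it can bind the 50S alone. Low magnesium weakens that grip, but our treatment is cold and low in salt, with spermidine present and no dedicated stripping step. Any tRNA accompanying the 50S can settle back in at 20 mM magnesium. Our agarose gels establish subunit separation but could easily miss it, and even a modest fraction of occupied particles can form a cryo-EM class.

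We might also worry that low magnesium damages the subunits. However, damage would have to be widespread to matter, and selecting re-associated 70S particles excludes the worst affected.

So we expect essentially empty A and P sites in the control, and RafH density along the mRNA channel overlapping the A- and P-site anticodon positions in the treated sample. At the E site, we should expect residual tRNA in a subset of particles in both maps, although its occupancy must be measured. We should not read that as recruitment by RafH. We would compare occupancies by focused classification and check the 50S pool for tRNA on a denaturing polyacrylamide gel.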